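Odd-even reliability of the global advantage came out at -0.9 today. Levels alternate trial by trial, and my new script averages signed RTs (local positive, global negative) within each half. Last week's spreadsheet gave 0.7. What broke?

Your split is almost certainly confounded with level. Because levels alternate, one half holds all the local trials (positive) and the other all the global ones (negative). Slow people are slow at both, so the sign flip turns a correlation of +0.9 into -0.9.

1. Tabulate level by half for one participant to confirm it.
2. Number trials separately within each level, then split those into odd and even.
3. In each half, subtract mean correct global RT from mean correct local RT. Averaging signed RTs lets overall speed leak in whenever exclusions leave unequal counts.
4. Correlate the two differences and apply Spearman-Brown, 2r/(1+r).

You should land near 0.7 if the spreadsheet used the same split, exclusions and correction. For reporting, average a few thousand random splits within level.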